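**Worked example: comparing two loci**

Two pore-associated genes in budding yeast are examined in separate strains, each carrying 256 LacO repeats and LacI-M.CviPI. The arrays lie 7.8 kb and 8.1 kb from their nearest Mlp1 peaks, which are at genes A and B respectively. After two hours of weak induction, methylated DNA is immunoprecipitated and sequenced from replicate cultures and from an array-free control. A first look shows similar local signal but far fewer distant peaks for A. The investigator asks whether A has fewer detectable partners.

A sparse contact map can be misleading when the array lies within about 3 kb of a pore attachment site. Such an array misses most distant partners, probably because its motion is restricted. Here both arrays are about 8 kb from the nearest anchor, so they are suitably offset and closely matched. Neither strain needs rebuilding, and the ordinary comparison applies.

1. Align the reads and count them in each nucleosome-depleted region. Fixed genomic bins would dilute the signal with poorly accessible DNA.
2. Confirm that replicates agree, that sequencing depths are comparable, and that both strains show local methylation above the array-free control.
3. Test each strain against that control. Accept regions with a log2 fold change above 0.7 and an adjusted P value below 0.05.
4. Classify accepted regions as long-distance if they are more than 30 kb from the array or on a different chromosome.
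5. Tabulate the two totals together with their anchor distances, 7.8 and 8.1 kb, and compare them directly.
6. For each list, divide the number of Mlp1-bound partners by the number of all partners. Compare this with the same fraction for all nucleosome-depleted regions, which is around one in ten. Pore-associated partners should be clearly enriched.
7. To establish pore dependence, repeat the measurement with both MLP1 and MLP2 deleted. Contacts that require these proteins should disappear while local ones persist.
8. Verify selected pairs with targeted 3C. Their absence from 4C, Hi-C or Micro-C maps is weak evidence against them, because those assays usually miss these contacts.

If the formal calls bear out the first look, the investigator should report that A has fewer detectable long-distance partners than B under these conditions. As with any insertion-based measurement, the result describes each viewpoint in its own chromatin context, but closeness to the anchor does not explain the difference.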